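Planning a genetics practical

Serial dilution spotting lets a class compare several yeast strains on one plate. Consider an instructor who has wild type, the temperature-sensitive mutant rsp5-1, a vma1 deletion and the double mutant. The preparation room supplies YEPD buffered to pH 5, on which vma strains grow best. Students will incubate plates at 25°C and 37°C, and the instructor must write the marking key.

The key should predict that rsp5-1 grows at both temperatures and that the double mutant grows very poorly at 37°C. A key based on the label "temperature-sensitive" would penalize correct observations, because a restrictive temperature is defined for a particular medium. YEPD at pH 5 suppresses both rsp5-1 and glc7-12, alleles of essential genes with quite different functions.

Before the class, spot wild type and rsp5-1 on buffered and unbuffered YEPD at both temperatures. The mutant should fail only on the warm, unbuffered plate. If it grows there too, check the strain and incubator. Verify the vma strains by their poor growth at pH 7.5.

Have students place all four strains on each plate and estimate fitness relative to wild type. Without an interaction, the double mutant's fitness approximates the product of its parents' values. Growth well below that product shows a negative interaction.

Do not require wild-type colony size for rsp5-1. The suppression has been described only qualitatively, and its mechanism is unknown. Any substitute allele needs its own preliminary plates.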